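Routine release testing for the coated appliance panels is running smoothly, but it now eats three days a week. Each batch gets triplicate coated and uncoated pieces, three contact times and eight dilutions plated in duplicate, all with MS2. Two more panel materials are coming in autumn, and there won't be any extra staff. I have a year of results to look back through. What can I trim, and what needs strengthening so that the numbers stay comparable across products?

I'd cut contact times and dilutions first, and keep the triplicates, since variation between pieces usually exceeds that between plates.

- Test only the contact time in your specification, keeping the full time course for new materials, process changes and failures.
- Plate three dilutions around each expected count. With duplicates and three time-zero controls, that is 54 plates instead of 288.
- Share uncoated controls between batches of the same substrate tested on the same day.

First, recalculate last year's results using only those data, and check that the release decisions hold, especially borderline ones. If single plates give the same decisions, drop the duplicates too. Agree the change with QA and any customer who specifies the method.

Put some of the saved time into comparability:

- Include a retained reference coating in every run and chart its log reduction, ideally choosing one that leaves countable survivors.
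- Use single-use MS2 aliquots, overlap old and new lots, and fix the inoculum, contact area, temperature, humidity and host growth phase.
- Validate recovery and neutralisation for each new material against its own uncoated control, and run the full design on its first three batches.
- When validating a metal panel, run three sterile plastic dishes alongside to see whether the bare metal itself reduces MS2, which would make a good coating score poorly. If it does, also report the coated panel's reduction against plastic, labelled as a non-standard figure for coating and metal together.

Refrigerate the neutralised eluates until you've read the plates. Once you've confirmed that the titre holds overnight, a missed dilution only costs a replating.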